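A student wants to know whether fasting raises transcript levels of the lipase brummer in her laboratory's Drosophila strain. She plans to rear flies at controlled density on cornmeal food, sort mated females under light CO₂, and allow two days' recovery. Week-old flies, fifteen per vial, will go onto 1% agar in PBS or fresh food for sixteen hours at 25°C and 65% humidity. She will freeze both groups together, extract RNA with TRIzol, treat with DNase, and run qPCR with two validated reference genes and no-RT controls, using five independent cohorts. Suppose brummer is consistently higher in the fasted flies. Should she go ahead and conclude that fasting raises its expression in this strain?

What qPCR gives us is the amount of brummer template relative to two reference transcripts, so let's see whether that ratio could rise without a real response. Genomic DNA could add template, but DNase treatment and the no-RT controls address that. Falling reference transcripts could also create an apparent increase, since fasting reduces much biosynthetic activity. However, she has two validated references, and taking that to mean stable under these conditions, unchanged brummer should give a ratio near one.

Next we can ask whether the flies experience anything besides losing food. Agar supplies water and the humidity is controlled, so desiccation is unlikely. PBS adds salt, but at roughly physiological strength for sixteen hours, it is a much less plausible driver than the absence of calories. Carbon dioxide exposure is light, shared by both groups and followed by two days of recovery. Both groups move to new vials and are frozen together, which matches handling and time of day.

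Tissue composition deserves a moment, because mated females slow egg production when starved, and ovaries supply a large share of their RNA. That could shift a whole-fly ratio somewhat. It would matter if she claimed increased transcription in each fat body cell, but her question concerns transcript levels in the fly, and the ovarian response is itself part of fasting. An increase also makes physiological sense, since Brummer mobilises stored triglyceride, and reduced insulin signalling frees FOXO to promote its expression.

None of these risks looks strong enough to justify changing the design, so she should go ahead as planned. If the increase holds across the five cohorts, I would be quite confident in concluding that a sixteen-hour fast raises relative brummer transcript levels in whole mated females of this strain, with little risk that the result is an artefact.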